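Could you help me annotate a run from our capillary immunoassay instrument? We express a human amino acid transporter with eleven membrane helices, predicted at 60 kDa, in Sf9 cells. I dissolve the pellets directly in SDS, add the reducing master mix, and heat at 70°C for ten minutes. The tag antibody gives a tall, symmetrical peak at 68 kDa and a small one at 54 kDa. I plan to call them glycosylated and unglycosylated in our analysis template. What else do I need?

The detail that matters is that an eleven-helix protein went straight into SDS and was then heated. That can aggregate most of it into a discrete species only about a quarter above the monomer. This happens in the tube, so a capillary inherits the problem just as a gel does. Since membrane helices also bind SDS atypically, your small peak could be the glycosylated monomer. Keep both labels putative and proceed as follows.

1. Split a cell pellet and prepare half as before. Freeze-thaw the rest with protease inhibitors and collect membranes at 100,000 g for 30 minutes at 4°C.
2. Solubilize those membranes overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors. Spin again and save the supernatant.
3. Add reducing SDS mix and leave it overnight at room temperature. Check that the instrument tolerates this buffer and that its internal standards run properly.
4. Run both preparations together. This is the deciding step. If harsh handling builds the upper peak at the expense of the lower, the upper is probably aggregate. Set your peak windows from this run. An upper peak unaffected by preparation may be a true modified form.
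5. Hold portions of mild extract at 37°C for 0 to 2.5 hours. An aggregate peak should grow with time.
6. Next, test gentle material, denatured at 37°C, with Endo H and PNGase F. Include an enzyme-free incubation, because the warmth itself can cause aggregation. Aggregates can carry glycans and shift too.
7. Verify the candidate monomer with antibodies to both ends, and compare it with endogenous transporter if available.

The comparison changes detergent and temperature together, so it will not tell you which is responsible or what the aggregate contains. Apparent sizes vary with protein and instrument, so record the extraction conditions in your template.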